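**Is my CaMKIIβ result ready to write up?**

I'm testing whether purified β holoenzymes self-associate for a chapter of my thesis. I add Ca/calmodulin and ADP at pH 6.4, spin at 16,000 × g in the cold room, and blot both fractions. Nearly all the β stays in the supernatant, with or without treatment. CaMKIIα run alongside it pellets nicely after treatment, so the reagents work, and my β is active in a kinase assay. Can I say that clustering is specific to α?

Your only spin was at 16,000 × g, and that leaves most induced β clusters in the supernatant. They are probably smaller or less dense than α clusters, perhaps because of β's longer linkers. Your α control shows that the reagents work, but it cannot show that this spin would collect β clusters. Repeat the experiment at **100,000 × g** before making that claim.

1. Start by spinning your stocks at 100,000 × g for 45 min at 4 °C, and use the supernatants. A gentler cleanup can leave aggregates that would come down in the assay.
2. Treat 0.5 µM kinase with 1 mM ADP, 10 mM MgCl2, 2 mM CaCl2 and 1 µM calmodulin in low-salt buffer at pH 6.4. Allow 5 min at room temperature.
3. Make untreated partners at pH 7.4 with EGTA, skipping the calcium, calmodulin and ADP.
4. Spin matching volumes at 100,000 × g for 30 min at 4 °C. Run another set at your old speed, and keep α in the experiment.
5. Measure pellet (P) and supernatant (S), and work out P/(P + S). Show the treated value, the untreated value and their ratio.

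Don't be put off if some untreated kinase pellets. That is a background you can measure, whereas clusters left in the supernatant look just like free kinase on a blot. If most of it pellets, check the stock again and try a shorter run. These settings work, but few forces have been compared, so let your controls tell you whether they suit your rotor and volume.

I would expect a real β increase at high speed, though a weaker one than for α. If it appears only there, write that β self-associates into slowly sedimenting clusters, and present their size as an inference. Also, don't add α to help bring β down. An excess of α can carry it into a low-speed pellet, but that won't tell you what β does by itself.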